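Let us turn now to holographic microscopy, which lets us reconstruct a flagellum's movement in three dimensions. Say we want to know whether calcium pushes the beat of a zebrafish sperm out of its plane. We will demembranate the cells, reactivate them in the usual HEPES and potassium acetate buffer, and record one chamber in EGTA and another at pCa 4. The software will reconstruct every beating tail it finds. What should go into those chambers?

You might tune the solution on the EGTA chamber, adding ATP until the tails look vigorous. But consider what these demembranated cells do. As ATP rises past 50 µM, the ones that beat in EGTA go faster, while more of their neighbors never start. Your software shows you only the movers, so you think things are improving. At pCa 4 even more cells fail, and with 150 to 200 µM you can have no beat left to reconstruct. Yet at 50 µM, sperm beat in that same calcium.

The reason is still an open question. The behavior belongs to the cells in their solution, though, so changing the microscope does not remove it.

Whenever you titrate ATP, then, do it in both chambers, and go back to the raw images to count beating cells out of all cells. Include ADP, which makes frequency more uniform in EGTA. For our three-dimensional comparison, we take the slower beat and load both chambers with 50 µM ATP and 50 µM ADP.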